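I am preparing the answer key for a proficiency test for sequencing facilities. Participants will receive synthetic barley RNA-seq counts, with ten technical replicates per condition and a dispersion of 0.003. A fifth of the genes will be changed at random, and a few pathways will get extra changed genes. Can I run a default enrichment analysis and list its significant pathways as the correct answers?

That would put wrong answers in your key. On simulated counts with dispersions at or below 0.01, default sample-permuting gene set enrichment analysis (GSEA) flags many sets with no real excess of changed genes, even with plentiful replicates. Unweighted preranked GSEA avoids those calls, so rank genes by signed score and run GSEAPreranked with "classic" scoring. Confirm key sets with camera, since correlated genes are likely to mislead gene permutation. Define the correct answers as the pathways you deliberately enriched, and require participants to find only those that this reference analysis recovers.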